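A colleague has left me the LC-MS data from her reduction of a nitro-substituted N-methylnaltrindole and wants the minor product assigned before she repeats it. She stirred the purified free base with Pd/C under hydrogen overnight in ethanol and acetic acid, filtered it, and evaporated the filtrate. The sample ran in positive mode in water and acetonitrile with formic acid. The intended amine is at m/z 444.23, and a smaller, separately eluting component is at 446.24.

With a phenolic morphinan, I check which acid was used before assigning hydrogenation byproducts. Pd/C in HCl buffer can give a chlorinated amine, 34 Da above the target, and a hydrochloride starting material would bring in chloride too. Here she used the free base with acetic acid, and nothing in the workup supplies chlorine. That concern does not apply, so I can take the ordinary reading.

The difference is 446.24 minus 444.23, or about 2.01, which fits the addition of two hydrogens. Because the component elutes separately, it cannot just be part of the main product's isotope envelope. I will report it as over-reduced amine. Opening of the ether bridge is plausible, although mass alone cannot locate the change, and she would need NMR on an isolated sample to settle that.

She can keep her solvent and acid. I will suggest sampling the repeat run at intervals and stopping once the nitro compound at 474.20 and any hydroxylamine at 460.22 are gone. The present batch can go through normal purification.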